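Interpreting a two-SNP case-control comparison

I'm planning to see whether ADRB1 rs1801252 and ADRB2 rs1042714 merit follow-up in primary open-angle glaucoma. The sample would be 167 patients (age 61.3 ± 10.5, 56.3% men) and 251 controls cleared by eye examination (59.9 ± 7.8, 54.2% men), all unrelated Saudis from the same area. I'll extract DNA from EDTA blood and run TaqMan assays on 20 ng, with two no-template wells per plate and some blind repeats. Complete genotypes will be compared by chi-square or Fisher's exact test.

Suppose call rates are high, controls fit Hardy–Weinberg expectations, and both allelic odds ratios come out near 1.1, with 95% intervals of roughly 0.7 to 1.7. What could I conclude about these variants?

Let's start with what these methods assume. TaqMan was built for clean diploid DNA with known sequence under its primers and probes, and EDTA blood suits it. Could a locally common Saudi variant under a probe cause allele dropout? It would have to be frequent to hide a substantial association, and we would then expect failed calls or too few heterozygotes. High call rates and Hardy–Weinberg fit make that unlikely.

The allelic chi-square comes from randomly mating populations, where a person's two alleles count as independent. Do we have that, given that cousin marriage is common in Saudi Arabia? Nearly. An inbreeding coefficient of roughly 0.02 to 0.03 inflates the variance by just 2 to 3%, barely moving our intervals. Recruiting both groups from one area also limits ancestry differences.

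So we can read the result as it stands: neither variant shows evidence of association with primary open-angle glaucoma in this sample. Our intervals argue against per-allele effects of twofold or more, but remain compatible with modest protection, no effect, or the odds ratios of 1.1 to 1.3 typical of common risk variants. We have no reason from these data to prioritise either SNP, and resolving effects that small would take roughly thousands per group.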